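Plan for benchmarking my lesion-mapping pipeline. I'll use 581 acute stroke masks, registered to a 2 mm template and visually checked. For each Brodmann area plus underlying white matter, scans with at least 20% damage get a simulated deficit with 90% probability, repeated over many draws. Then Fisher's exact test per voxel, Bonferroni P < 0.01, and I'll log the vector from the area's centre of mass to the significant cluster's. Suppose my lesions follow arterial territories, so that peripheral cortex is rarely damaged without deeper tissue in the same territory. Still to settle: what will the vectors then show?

Let's draw one arterial tree, with its trunk deep and our target area out at the branch tips. Whenever that area is damaged enough to produce a deficit, the deeper tissue is usually damaged too. Fisher's test sees each voxel alone, so it credits those deep voxels with a deficit they never caused. Tissue on the far side of the target is hit less consistently, and outside the brain there is nothing to balance the spread.

We should ask whether deep voxels lose significance because they are also damaged in many patients without the deficit. As a rough example, take 30 affected scans, with a deep voxel damaged in 27 of them and in 100 of the other 551. That is 90% against 18%, giving a P value many orders of magnitude below a Bonferroni threshold of around 10⁻⁷. The association may peak within the target, but our centre of mass counts every surviving voxel, so the deep extension still pulls it. The 90% deficit probability only adds a little noise, and repeated draws leave the bias intact.

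We also need to consider rarely damaged areas. With only a handful of qualifying scans, we may get an unstable cluster or none, so we should log those as detection failures rather than zero displacement. That limits coverage without undoing the pattern in well-sampled territories.

So we should expect systematic, nonzero vectors, mostly pointing from the cortical target inward toward the commonly co-damaged core of its arterial territory. For middle cerebral artery areas, that means toward the insula and deep white matter. Neighbouring areas sharing a supply should show coherent directions, while areas near the core should shift less and those straddling territories less predictably. Lengths of roughly a centimetre or two are plausible, though your masks will set the actual values. That displacement is real mislocalisation by voxelwise mapping, which your benchmark is well suited to reveal.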